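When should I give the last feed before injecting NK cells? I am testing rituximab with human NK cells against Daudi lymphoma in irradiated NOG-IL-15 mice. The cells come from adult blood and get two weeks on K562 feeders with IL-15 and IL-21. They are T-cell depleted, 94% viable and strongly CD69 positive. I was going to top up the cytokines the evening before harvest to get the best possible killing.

**Best answer:** Skip that top-up, and withdraw the cytokines altogether two to four days before injection. NK cells transferred at peak activation can make irradiated IL-15 mice lose weight in 24–48 hours, alongside a rise in human IFN-γ. It usually passes, but with some donors it is severe. Depleting T cells only deals with later graft-versus-host disease, and a last-minute rinse does not quiet the NK cells.

Wash the culture and put it in RPMI with 10% serum alone, at roughly a million cells per mL. Try 48 hours first, with cells to spare. Confirm that CD69 has fallen and that viability, CD16, NKG2D and NKp46 are preserved. Then wash again and give ten million intravenously.

The mice supply IL-15, and neither engraftment nor antibody-dependent killing appears to suffer. That rests on little evidence, though, so try your donor in a few irradiated animals first. Take baseline and daily weights, observe your humane endpoints, check early plasma for human IFN-γ, and look for human CD45⁺CD56⁺ cells around week three. If the mice still lose weight, try four days of rest or another donor.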